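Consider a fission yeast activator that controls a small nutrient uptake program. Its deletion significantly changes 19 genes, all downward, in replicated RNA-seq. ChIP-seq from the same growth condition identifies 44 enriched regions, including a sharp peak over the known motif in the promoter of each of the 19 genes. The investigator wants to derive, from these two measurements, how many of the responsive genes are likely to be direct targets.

The rule for combining the lists follows from how each is produced.

First, let R be the set of genes whose expression changes. A gene enters R either because the activator normally acts at that gene or because its loss disturbs something else. Expression alone cannot separate these routes.

Second, let P be the set of genes with a promoter peak over a motif. To yield a true peak, a site must be occupied, become crosslinked, survive chromatin preparation and be recovered by the antibody. Occupancy is only the first requirement, so P can omit bound genes. Requiring a sharp peak over a motif guards against the opposite error, diffuse background in heavily transcribed genes.

Third, take the intersection, D = R ∩ P. Its members show both dependence and binding and are likely direct.

Fourth, examine the remainder, U = R − P. Any responsive gene whose site escaped ChIP must fall here. When U contains genes with proximal motifs, calling them indirect is unsafe, and they remain candidates pending a test that needs no crosslinking or antibody. The number of responsive genes that could be mislabeled this way is at most the size of U.

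Fifth, insert the observations. Every one of the 19 responsive genes has a promoter peak over the motif. Thus D contains 19 genes, and U contains 19 − 19 = 0. No assignment rests on a missing peak. Finding more occupied sites could enlarge P, but could not enlarge D, which already equals R. Further ChIP or footprinting would add nothing to this count.

The ordinary intersection is therefore the right analysis. Report all 19 as likely direct targets, with no evidence of indirect responders at this threshold and in this condition. List the other enriched regions separately as ChIP signal without a detected expression response. The qualifier "likely" remains because proving that a particular site drives transcription would require mutating it.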